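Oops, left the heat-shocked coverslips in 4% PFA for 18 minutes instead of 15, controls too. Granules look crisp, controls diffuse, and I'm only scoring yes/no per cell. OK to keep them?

Yes, keep them. Eighteen minutes is within the usual 10–20 minute range for 4% PFA, and the extra three won't affect a yes/no granule score. Your controls had the same fixation and stayed diffuse, so the comparison holds.

Note the actual time in your notebook and score them as planned.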